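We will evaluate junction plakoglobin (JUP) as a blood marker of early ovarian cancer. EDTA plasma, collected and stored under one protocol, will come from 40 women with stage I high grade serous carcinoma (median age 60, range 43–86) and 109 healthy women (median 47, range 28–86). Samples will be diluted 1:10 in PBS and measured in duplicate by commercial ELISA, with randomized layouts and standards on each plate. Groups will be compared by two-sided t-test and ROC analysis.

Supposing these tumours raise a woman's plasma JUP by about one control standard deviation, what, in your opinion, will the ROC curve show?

For roughly normal distributions with similar spread, a shift of one standard deviation gives an AUC of about 0.76, so the question is whether anything competes with that shift.

Age is the obvious candidate. Your 13-year gap is roughly one standard deviation of control age, so a correlation of 0.2 between age and JUP would add about 0.2 standard deviations, lifting the AUC to 0.80. An equal negative correlation would lower it to 0.71. Matching the tumour effect would require JUP to track age almost perfectly, which is implausible. Your controls span 28–86, so you can check the slope and report an age-adjusted curve.

The tenfold dilution would matter if it pushed many samples below the assay's quantification limit, which a few pilot samples will reveal. Otherwise, it scales both groups equally, and ordinary ELISA noise is already included in the observed control spread.

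I expect a curve clearly above the diagonal, with an AUC near 0.76 and a 95% interval of roughly 0.67–0.85. Sensitivity should be about 70% at 70% specificity, but only about 25% at 95% specificity. The t-test should be strongly significant, although the overlap would be too great for JUP to serve as a screening test alone.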